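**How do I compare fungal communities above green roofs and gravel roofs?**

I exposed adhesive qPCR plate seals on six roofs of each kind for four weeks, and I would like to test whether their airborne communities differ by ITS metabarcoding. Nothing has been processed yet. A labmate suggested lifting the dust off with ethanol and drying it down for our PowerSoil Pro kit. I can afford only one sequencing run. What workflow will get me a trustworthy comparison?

Your comparison depends most on the extraction, so skip the ethanol and bead-beat the seals themselves. The dried residue of an ethanol or acetone soak can contain no amplifiable DNA, for reasons that remain unclear. You could end up with failed libraries, or with profiles made largely of reagent contaminants. Keeping the seal in the tube recovers roughly what the same spores would give without any film.

1. Test a spare seal by spiking it, beating it and looking at the glue. The adhesive must stay intact. Microseal 'B' is suitable, but avoid anything that sheds lumps as carbon tape does.
2. Take several 3 × 1 cm cuttings from each field seal to cover patchy deposition. Make each into a loose loop with only the ends touching and the adhesive accessible to beads.
3. Add one cutting and 800 µL of lysis buffer to each bead tube.
4. Homogenize in two rounds, each consisting of three 45-second bursts at 4.5 m/s with 15-second breaks. Put the tubes on ice after both rounds.
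5. Follow the remaining kit instructions and collect the DNA in about 36 µL.

Rehearse this before cutting the roof samples. Let tenfold spore dilutions dry on clean seals overnight, then process them with identical film-free aliquots, unexposed seals and reagent blanks. Run a fungal qPCR with standards fitted to Cq = m × log10(copies) + b. Calculate efficiency as 10^(−1/m) − 1 and total copies as 10^((Cq − b)/m) × elution volume / template volume. Look for a film to film-free ratio near one, and treat the lightest load that amplifies consistently as your detection limit. Recovery has been checked for few spore types, so do not assume that all taxa extract equally well.

Then sequence the extracts that clearly exceed your blanks, along with the blanks themselves. Combine cuttings by roof and compare roof types, for example by PERMANOVA, with each roof counting as one replicate.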